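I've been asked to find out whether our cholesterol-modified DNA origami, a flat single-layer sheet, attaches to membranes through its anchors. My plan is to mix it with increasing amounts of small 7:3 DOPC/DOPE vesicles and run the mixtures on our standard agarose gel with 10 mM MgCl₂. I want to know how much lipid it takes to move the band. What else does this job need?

It needs a sheet without cholesterol, because at this Mg²⁺ level origami can stick to these vesicles unanchored. A shift alone therefore won't prove anchoring. The evidence is qualitative gels, and labs get different results, so I'll run that sheet with and without my highest lipid concentration in our unaltered buffer. If it stays put, I'll keep the buffer. If it shifts, I'll remove Mg²⁺ from sample, vesicles, gel and running buffer, with 500 mM NaCl in the sample. I'll titrate there once I've confirmed that the fold survives and the control no longer shifts.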